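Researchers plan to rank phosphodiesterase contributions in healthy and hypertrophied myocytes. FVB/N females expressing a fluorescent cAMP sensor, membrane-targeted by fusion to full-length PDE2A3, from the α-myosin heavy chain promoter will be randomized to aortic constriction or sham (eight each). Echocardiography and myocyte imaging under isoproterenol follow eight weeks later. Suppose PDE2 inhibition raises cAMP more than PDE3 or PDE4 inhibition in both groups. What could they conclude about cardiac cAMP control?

The rise in cAMP after inhibiting a phosphodiesterase reflects how much that enzyme was hydrolysing near the sensor. Ranking native enzymes this way requires a sensor that leaves their balance largely undisturbed.

Here, the targeting component is full-length PDE2A3, which includes the catalytic domain, and no inactivating mutation is described. Every sensor molecule therefore adds a working PDE2 enzyme. The α-myosin heavy chain promoter drives strong myocyte expression, so the added activity could easily exceed native PDE2, normally a modest contributor to total cardiac cAMP hydrolysis. Even low expression would matter, because each sensor reads cAMP immediately beside the enzyme it carries.

This pushes directly towards the proposed result. PDE2 inhibition releases an artificially strengthened brake, while the extra PDE2 can blunt responses to PDE3 or PDE4 inhibition by clearing the cAMP they spare. Randomization and sham surgery cannot correct the ranking, since both groups carry the construct. Extra PDE2 may also alter the hypertrophic response itself.

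To rank the endogenous enzymes, the researchers should use a membrane-targeted sensor without catalytic activity, such as one carrying only the PDE2A3 N-terminal targeting sequence, and confirm that PDE activities match those of non-transgenic littermates.

They could conclude only that PDE2 dominates cAMP control around this sensor in PDE2-overexpressing myocytes, after either operation. The result would not establish that PDE2 dominates in ordinary healthy or hypertrophied hearts.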